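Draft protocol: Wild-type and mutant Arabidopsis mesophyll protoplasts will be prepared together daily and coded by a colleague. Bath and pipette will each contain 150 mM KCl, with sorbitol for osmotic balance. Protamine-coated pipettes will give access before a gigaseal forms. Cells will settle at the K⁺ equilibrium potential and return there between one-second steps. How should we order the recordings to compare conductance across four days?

Comments: Biased cell selection is the obvious concern, but the coding removes it. The protocol also leaves incompletely sealed cells for minutes at a potential chosen by convention, and conventions from well-sealed cells can transfer badly. With low bath K⁺, holding near equilibrium means about −80 mV, where these protoplasts often develop a growing inward current and are lost. The reason is unknown, but at 0 mV they usually settle.

That problem involves a sustained negative voltage. With equal K⁺ on both sides, your equilibrium potential is already 0 mV, so the conventional hold stands and an ordinary balanced schedule will do.

1. Alternate the coded samples, switching the starting sample daily.
2. Hold at equilibrium as drafted, budgeting about ten minutes for settling.
3. Run identical steps on every cell, returning to that same 0 mV hold between them.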